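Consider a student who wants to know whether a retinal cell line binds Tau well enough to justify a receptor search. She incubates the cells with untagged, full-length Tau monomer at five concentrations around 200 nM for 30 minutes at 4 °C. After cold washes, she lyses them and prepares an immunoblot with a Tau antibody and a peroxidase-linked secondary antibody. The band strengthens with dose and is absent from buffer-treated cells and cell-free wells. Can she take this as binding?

She can. Tau binding assays may mislead when a bulky protein such as APEX2 is fused to the N-terminus, where it appears to cover a membrane-binding region. Such experiments call for a C-terminal fusion and a comparison of both orientations. Here, however, the cells met untagged Tau. The peroxidase arrived on an antibody after lysis, so it could not have obstructed binding. She should quantify the bands within their linear range, correct for loading, plot retained Tau against dose, and proceed with her search.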